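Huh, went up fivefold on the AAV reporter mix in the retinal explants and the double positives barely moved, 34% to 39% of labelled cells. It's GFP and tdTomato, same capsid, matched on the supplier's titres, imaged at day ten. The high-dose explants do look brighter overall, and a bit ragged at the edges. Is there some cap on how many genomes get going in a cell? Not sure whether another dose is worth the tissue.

I wouldn't spend tissue on a higher dose. A hard cap on genomes is unlikely, since AAVs routinely co-transduce retinal cells. With equal vectors and equally accessible cells, fivefold more should have taken 34% to over 90%. My best bet is uneven access: exposed cells get brighter while newly reached cells pick up just one colour, so the ratio barely moves. The ragged edges could be toxicity, perhaps killing the most heavily transduced cells.

The existing images should help. Count green-only, red-only and double cells by layer, away from the edges, against total nuclei if stained. Balanced singles, with doubles concentrated near the surface, point to access. In that case, return to the low dose and apply it in a small drop directly on the target side, remembering that the inner limiting membrane is a barrier.

If one colour dominates the singles, suspect unequal functional titres or detection. A skew makes doubles rarer and can mimic a low genome number, though alone it wouldn't explain the flat dose response. To allow for it, estimate mean expressing genomes per cell at each dose as ln(1 + doubles/red-only) for green plus ln(1 + doubles/green-only) for red. This assumes independent, Poisson-distributed transduction, so use evenly exposed regions. Retitre both stocks together by ddPCR or qPCR against a shared sequence, then rebalance. Check that the promoters match and neither is self-complementary while the other is single-stranded. Immunostaining the existing explants for both reporters would reveal dim doubles without costing new tissue.

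If nearly every labelled cell needs both colours, a single vector with a 2A linker is the dependable route, provided it fits within about 4.7 kb.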